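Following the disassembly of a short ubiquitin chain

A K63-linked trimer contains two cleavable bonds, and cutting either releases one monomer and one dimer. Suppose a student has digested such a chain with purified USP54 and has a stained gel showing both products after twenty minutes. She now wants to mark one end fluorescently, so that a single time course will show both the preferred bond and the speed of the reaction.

Her most consequential decision is the choice of dye. A tetracysteine tag loaded with FlAsH is the convenient option, but FlAsH reduces USP54 activity and makes cleavage look slow. This arsenical binds thiols, and the enzyme has a catalytic cysteine and three zinc sites, although that explanation remains unproven.

The appropriate label is TAMRA–maleimide. Substituting a short tail with one cysteine for ubiquitin's terminal glycine provides an attachment site and confines that subunit to the proximal position. It is joined enzymatically to K63 diubiquitin, labeled, and purified away from excess dye.

The working enzyme concentration is chosen with unlabeled chains, because tuning it on a fluorescent substrate can mask interference. A reasonable starting point is 300 nM for 3 µM trimer. Labeled and unlabeled chains should then show matching digestion by Coomassie.

USP54 initially yields fluorescent monomer and nonfluorescent dimer, the signature of cleavage next to the proximal subunit. Distal cleavage would leave the dye on the dimer. Fitting the uncut fraction to exp(−k_obs·t) gives an apparent rate constant.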